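When responders have different thresholds, a single test strength can turn "needs more" into "cannot".

Flow through an isolated rat lymph vessel normally slows its contractions. A modest pressure gradient shows this in short segments but seldom in long ones, probably because their resistance reduces the shear that releases a relaxing signal.

Similarly, a spin that pellets clusters of the alpha form of the enzyme CaMKII leaves most beta clusters behind, probably because they are smaller or less dense. Ultracentrifugation reveals the clustering that seemed absent.

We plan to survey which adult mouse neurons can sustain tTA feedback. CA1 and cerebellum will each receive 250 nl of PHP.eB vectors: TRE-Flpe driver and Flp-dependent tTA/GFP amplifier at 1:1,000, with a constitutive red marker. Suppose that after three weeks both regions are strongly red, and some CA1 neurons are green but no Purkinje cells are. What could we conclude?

One input level is being asked to judge unlike targets, so a negative may only mean that a threshold was missed.

| Part | Vessels | Enzyme | Neurons |
|---|---|---|---|
| Input | Gradient | Spin | Driver |
| Readily detected | Short | Alpha | CA1 |
| Overlooked | Long | Beta | Purkinje |

We could conclude only that virus reached the cerebellum, and should check that the Purkinje cells themselves are red. Calling them unable to sustain feedback would be wrong, because the loop probably never started.

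Purkinje cells label sparsely and brightly near 1:30, with 30–300 times more driver than CA1 requires. Give each region its own starting ratio, and test the cerebellum at 1:10, 1:30 and 1:100. Leave the amplifier at 60% of the mixture, since switching depends nonlinearly on genomes per cell. Score green among red cells, and include a driver-free control, which should stay dark if labelling requires Flpe.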